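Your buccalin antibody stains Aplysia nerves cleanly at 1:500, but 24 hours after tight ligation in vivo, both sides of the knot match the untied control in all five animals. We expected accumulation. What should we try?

I'd try a longer ligation first, and look for loss of staining, since accumulation may never appear. At about 15°C, the side cut off from the cell bodies can take three days to fade, probably as its axons degenerate. Timing may differ for buccalin in your nerve, so fix two animals at three days and two at five to seven. Compare each whole segment with the untied control. Fading on the ganglion side suggests peripheral cell bodies, and fading beyond the knot suggests central ones.

Before operating, though, reimage your existing slides, because saturation could be hiding a difference. Lower the gain until nothing clips and compare the first few hundred microns beside the knot with nerve farther away. Any accumulation can be very local, so it's easily averaged out or trimmed off with the thread. On the next run, try 1:2000 alongside 1:500.

The next possibility is an incomplete block, since the tough sheath can protect axons under a knot that looks tight. Fibers running continuously through the tie would give that away. Use two ties a couple of millimeters apart and cut between them. If instead only the surface stains near the knot, antibody access is the problem, and longitudinal cryosections should solve it.

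Include a positive control by staining for another peptide abundant in that nerve, such as SCP in a buccal nerve. If it fades or accumulates on one side and buccalin doesn't, the ligation works, and buccalin may change more slowly or come from both ends. If neither changes, suspect the tie or timing.

Should a week still show nothing, find the fibers' origin by backfilling the nerve with neurobiotin and staining for buccalin.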